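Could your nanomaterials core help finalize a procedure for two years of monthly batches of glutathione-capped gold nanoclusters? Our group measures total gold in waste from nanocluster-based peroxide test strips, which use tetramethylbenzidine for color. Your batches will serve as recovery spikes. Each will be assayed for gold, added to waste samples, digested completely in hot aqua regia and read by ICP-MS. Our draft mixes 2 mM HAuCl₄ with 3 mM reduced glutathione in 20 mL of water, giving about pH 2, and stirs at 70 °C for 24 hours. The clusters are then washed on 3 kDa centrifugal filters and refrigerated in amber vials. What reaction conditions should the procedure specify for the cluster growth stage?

We have a recipe designed to make luminescent clusters, with glutathione serving as both reductant and ligand. It relies on a modest excess of thiol and prolonged gentle heating to build small gold cores within a gold-thiolate shell. Our ratio of 1.5 to one, at 70 °C for a day, fits that chemistry, and the acidity is simply what these reagents give in water. So we should ask whether a recovery spike demands anything the recipe doesn't provide.

Over twenty-four batches, we can expect some drift in size, brightness and ligand coverage. That could matter if we were making the test strips, since surface chemistry affects how quickly clusters catalyze tetramethylbenzidine oxidation. But our clusters go into hot aqua regia, and after complete digestion the ICP-MS sees the same dissolved gold whatever its earlier form. Tuning pH or heating time for catalytic activity would buy us nothing.

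We might also wonder about incomplete conversion, or losses through the 3 kDa membrane. Washing removes small gold complexes, and assaying each batch means that variable yield only changes how much we pipette. Any larger gold-thiolate species retained will count in both the assay and the recovery. We start with 40 micromoles, nearly 8 mg of gold, so even a mediocre yield is ample for trace analysis.

Could the spike settle or add an interfering matrix? Glutathione-capped clusters disperse well in water, and monthly replacement with cold, dark storage asks little of their stability. The small amount of ligand is oxidized during digestion, while the chloride keeps gold in solution.

Let's specify the growth stage as drafted: 2 mM HAuCl₄ and 3 mM reduced glutathione in 20 mL of water, at the unadjusted pH of about 2, stirred at 70 °C for 24 hours. We can be confident this suits total-gold recovery spikes.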